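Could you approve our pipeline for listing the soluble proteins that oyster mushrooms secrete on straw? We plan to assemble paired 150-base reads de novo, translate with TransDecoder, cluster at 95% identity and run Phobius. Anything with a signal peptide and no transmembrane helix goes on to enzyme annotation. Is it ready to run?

One of your programs guesses where each sequence begins, and the next interprets features by their distance from that beginning. In such a chain, a wrong guess can change a feature's label although the feature itself is intact.

TransDecoder can start upstream of the true start codon. The added residues push a signal peptide inward, where Phobius may call it a transmembrane helix, and your filter would then drop a secreted enzyme. The evidence comes from invertebrates, so in a mushroom this is a suspicion to test.

Add a step before discarding anything. Select proteins with no signal peptide but a helix beginning within about 70 residues, an untested starting window. Trim each to the nearest methionine upstream of the helix, or mark it unresolved if there is none. Rerun Phobius and accept the new start only if a signal peptide appears. Flag those proteins, merge them with the original positives, and then apply your helix filter.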